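Anyone typing Campylobacter fetus would assume that a lead acetate strip still white after the standard three days means that the bacterium makes no hydrogen sulfide. But I read that slow producers can blacken it by day five, so the routine reading assigns them to the wrong biovar.

Prion-infected brain slices set a similar trap. Those from normal mice lose neurons months later than those overproducing prion protein, so an endpoint adapted from the latter shows no damage. In both cases, quick responders set the deadline and slow ones get recorded as incapable.

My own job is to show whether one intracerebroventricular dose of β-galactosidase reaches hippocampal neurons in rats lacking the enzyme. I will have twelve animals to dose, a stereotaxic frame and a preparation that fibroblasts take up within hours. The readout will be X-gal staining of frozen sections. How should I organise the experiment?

Each brain gives me one look, and my only guide to timing is a fast system, so I could easily mistake late for never. Fibroblasts are my prompt sulfide producers, and neurons may be the stragglers. Next-day collection could make me abandon an enzyme that works.

In mice given 100 μg, staining is mainly perivascular through 24 hours and appears in hippocampal neurons only at 48. That evidence is thin, and for rats it gives me just a suspicion. I'll therefore run a pilot with four animals each at 48, 72 and 96 hours, adding untreated deficient and wild-type sections as references. I'll score neuronal layers apart from vessels, and if only vessels are blue, I'll extend the schedule before touching the dose.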